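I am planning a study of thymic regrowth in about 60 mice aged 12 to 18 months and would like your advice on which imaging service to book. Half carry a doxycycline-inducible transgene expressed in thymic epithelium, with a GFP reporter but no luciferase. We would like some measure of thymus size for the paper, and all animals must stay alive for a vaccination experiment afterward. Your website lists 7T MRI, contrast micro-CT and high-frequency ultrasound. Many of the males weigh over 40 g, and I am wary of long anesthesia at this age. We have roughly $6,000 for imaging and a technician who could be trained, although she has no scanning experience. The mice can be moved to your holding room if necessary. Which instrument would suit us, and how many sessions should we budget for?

I would book high-frequency ultrasound and scan every mouse twice, once before doxycycline and once at the expected plateau of regrowth. It needs only 10 to 15 minutes of isoflurane, and your technician can learn it. MRI separates thymus from fat better, but usually takes 30 minutes or more, and 120 scans would probably exceed your budget. Micro-CT adds contrast agent and radiation ahead of an immune experiment, and GFP cannot be imaged usefully at that depth.

The second scan also tells you which mice responded. If your transgene is Myc, perhaps only ten of your 30 will regrow despite good reporter expression, so check that this would suffice. Other transgenes may behave differently. If only some regrow, fix a size cutoff before vaccination and analyze enlarged, unenlarged and control mice separately, alongside the pooled comparison, which dilutes any benefit.

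At three mice an hour, each round takes about 20 hours, or five half-day sessions. Budget ten sessions, plus ten hours for training and a pilot. At an illustrative $75 an hour, those 50 hours cost $3,750, leaving $2,250 for staff assistance, housing and repeats. Please confirm actual rates before booking. If money remains, add a midpoint scan on ten mice per group. Your technician will also need roughly 30 hours for tracing volumes, blind to genotype.

The main imaging risk is your heavy males, in which a small thymus can be hard to distinguish from fat. Have her learn on young mice, then scan six to eight spare old animals, including large males, and compare the results from both ages with dissected thymus weights and cell counts. Request a 30 to 40 MHz probe with the 3D motor and respiratory gating. If the borders prove unreliable, spend the remaining money on a single MRI scan of eight to ten mice per group at plateau, which should show consistent regrowth adequately for the paper. If regrowth is uneven, prioritize scanning every transgenic, with fewer controls.

For anesthesia, use about 1.5% isoflurane with a heated platform, eye lubricant, respiratory monitoring and warm recovery. Give controls the same doxycycline and scans, and mix groups within sessions.

Before moving any animals, confirm that your facility will accept them back, as many barriers will not. If they must move, transfer them once, allow two weeks before baseline because stress shrinks the thymus, and leave at least a week between the last scan and vaccination.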